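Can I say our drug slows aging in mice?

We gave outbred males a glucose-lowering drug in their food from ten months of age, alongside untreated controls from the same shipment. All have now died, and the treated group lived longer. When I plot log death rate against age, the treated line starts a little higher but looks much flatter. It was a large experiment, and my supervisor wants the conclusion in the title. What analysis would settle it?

Best answer: Put "extends survival" in the title, and reserve "slows aging" until an independent cohort agrees. Support it with the Cox hazard ratio and survival curves.

You can still describe your lines by fitting h(t) = a·exp(bt), the Gompertz model, to each arm from the first day of dosing. Show a and the doubling time ln(2)/b side by side with confidence limits. However, a higher start with a flatter rise is just what parameter compensation produces. Some early losses in the drug group can tip the whole line. See whether the flattening persists with delayed entry and with the oldest mice censored.

Even if it does, a minuscule P value speaks only for this shipment under this husbandry. New mice could gain equally while the benefit lands mostly in baseline hazard. Such switches happen, though the evidence is too limited to say how frequently.

Once you have another cohort, estimate its treatment effect on slope separately and calculate z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²). Check baseline effects the same way. You need to see flattening of roughly the same size again, which a nonsignificant z alone does not show.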